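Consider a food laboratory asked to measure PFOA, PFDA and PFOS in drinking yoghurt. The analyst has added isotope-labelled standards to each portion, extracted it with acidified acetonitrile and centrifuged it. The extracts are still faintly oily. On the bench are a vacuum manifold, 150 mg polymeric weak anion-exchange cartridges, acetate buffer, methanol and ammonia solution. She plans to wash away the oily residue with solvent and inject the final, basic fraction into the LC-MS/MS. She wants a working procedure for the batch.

Whether a solvent wash may be thrown away depends on the sorbent. With amine-coated magnetite (Fe3O4-PSA) loaded near pH 6, organic solvent alone releases long-chain PFAS, and an acetone wash becomes the fraction to analyse. This analyst has weak anion-exchange cartridges, whose charged sites hold these acids through a methanol wash. Her plan is sound, and she can follow the conventional procedure.

1. Freeze the extracts at −20 °C for an hour and remove the separated fat, which could clog the bed.
2. Dilute each extract about twentyfold with water and check that it is mildly acidic, so that the sorbent's amines will be protonated.
3. Condition each cartridge with 4 mL of 0.1% ammonium hydroxide in methanol, 4 mL of methanol and 4 mL of water. Keep the bed wet.
4. Load the sample at about one drop per second.
5. Wash with 4 mL of 25 mM acetate buffer at pH 4 to remove salts and polar material, then draw off the remaining water.
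6. Wash with 4 mL of methanol to remove neutral interferences. This can go to waste, since all three targets are anions and remain bound.
7. Elute into polypropylene with 4 mL of 0.1% ammonium hydroxide in methanol, freshly prepared. The base removes the charge from the amines and releases the analytes.
8. Evaporate nearly to dryness under nitrogen and redissolve in 200 µL of methanol. Use vials without PTFE liners, because fluoropolymers can add background.
9. Inject this fraction and quantify against the labelled standards.

As in any batch, she should include a procedural blank and spiked yoghurt, aiming for corrected recoveries of 70–120% and relative standard deviations below 20%. When those routine controls pass, the results from the basic eluate can be reported as they stand.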